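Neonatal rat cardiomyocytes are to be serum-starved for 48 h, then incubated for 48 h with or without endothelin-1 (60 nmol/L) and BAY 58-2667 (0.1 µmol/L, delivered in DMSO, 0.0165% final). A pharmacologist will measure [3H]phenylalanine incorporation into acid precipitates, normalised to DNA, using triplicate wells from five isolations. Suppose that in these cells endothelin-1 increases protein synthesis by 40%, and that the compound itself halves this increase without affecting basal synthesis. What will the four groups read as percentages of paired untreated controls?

Your label has to enter the cells, join the charged tRNA pool and end up in protein that survives until harvest. Phenylalanine is little metabolised by cardiomyocytes, and the supply in ordinary medium should keep its specific activity similar across groups. Free label leaves in the acid washes, while secreted or degraded protein goes uncounted. Those losses would have to differ appreciably between treatments to distort the ratios, and nothing here suggests that they do.

The counts are then divided by DNA. If endothelin-1 increased DNA substantially, for example through contaminating fibroblasts, you would underestimate its effect. In serum-starved, myocyte-enriched cultures, however, growth is mainly enlargement, so DNA should remain a reasonable measure of cell number and correct for uneven plating or loss.

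The solvent could also contribute, since DMSO can affect cell growth. To account for the drug response, it would need to remove about 20 points from stimulated incorporation. Your 0.0165% is only about 2 mmol/L, sixfold below the commonly tolerated 0.1%, so an effect of that size is implausible. Matching DMSO across wells is easy, but it should not change the prediction.

You should read about 100% for untreated controls, 100% for BAY 58-2667 alone, 140% for endothelin-1 alone and 120% for the combination. The compound halves the 40-point increase, which is a fall of about 14% from the endothelin-1 value.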